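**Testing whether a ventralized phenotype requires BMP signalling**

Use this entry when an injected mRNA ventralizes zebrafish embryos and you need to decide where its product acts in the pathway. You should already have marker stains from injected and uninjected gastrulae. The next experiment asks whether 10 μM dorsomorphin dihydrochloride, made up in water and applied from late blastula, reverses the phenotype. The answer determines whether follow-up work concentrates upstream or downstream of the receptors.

1. **Remove the chorions from every group before adding drug.** Leaving them on reportedly blunts this treatment greatly, so failed rescue could wrongly place your gene downstream of the receptors. Do not assume that an injection puncture is enough.
2. Use 0.5 mg/mL pronase at about 3 hours. As soon as chorions start collapsing, rinse three times in E3, because prolonged digestion harms embryos.
3. Keep embryos submerged over thin 1% agarose, since bare plastic tears them.
4. Between sphere and dome, place injected and uninjected groups in 10 μM drug or matched water. This separates rescue from handling effects. Incubate at 28°C in darkness.
5. Fix at 85% epiboly and examine the uninjected, treated group first. Ventrally extended aldh1a2 and absent ventral cyp26a1 show that inhibition worked. Without that evidence, failed rescue is uninterpretable.
6. If the response is faint, verify step 1 before increasing the dose, which risks off-target effects.
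7. If chorions must stay on, first compare intact and dechorionated siblings, with and without drug. Our precaution rests on a single unquantified report.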